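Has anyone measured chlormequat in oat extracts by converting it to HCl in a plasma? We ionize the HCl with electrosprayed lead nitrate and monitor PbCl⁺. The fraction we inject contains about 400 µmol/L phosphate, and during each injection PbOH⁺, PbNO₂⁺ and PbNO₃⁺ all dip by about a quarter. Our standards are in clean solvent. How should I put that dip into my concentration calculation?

Your metal is lead, which favors chloride over nitrate, as its aqueous formation constants suggest. Phosphate turns its reagent ions into PbH₂PO₄⁺, which probably still ionizes HCl, although that reaction is only inferred. Expect the dip to overstate your chlorine loss roughly threefold, so dividing by 0.75 would inflate your results. Instead, inject a fixed chlorine concentration with and without 400 µmol/L phosphate, subtract blanks, and divide your results by the ratio of the phosphate response to the clean response. Confirm this by spike recovery, since real extracts may behave differently.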